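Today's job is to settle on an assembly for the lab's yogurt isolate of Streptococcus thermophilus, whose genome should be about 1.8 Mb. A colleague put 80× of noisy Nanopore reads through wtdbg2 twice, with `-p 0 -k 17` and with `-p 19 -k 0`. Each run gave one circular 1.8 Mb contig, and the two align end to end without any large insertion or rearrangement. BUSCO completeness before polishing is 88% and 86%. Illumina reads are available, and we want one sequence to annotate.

Would I lose anything by simply choosing one? With fragmented drafts I might. Ordinary and homopolymer-compressed seeds can leave gaps in different places, and then the weaker assembly may carry genes and joins missing from the stronger. That is when it pays to compare BUSCO identifiers and try a merge.

These two runs, however, have each closed the chromosome, and they agree along its whole length. There is no break to bridge and no stretch of sequence for one to donate. The small BUSCO difference most likely reflects consensus errors, such as frameshifts, in genes that both contain. Polishing is the remedy for those, and merging would add nothing.

I will take the 88% contig, trim any duplicated overlap at its ends, and polish it with the long reads and then the Illumina reads. Afterwards I will rerun BUSCO, confirm that read depth is reasonably even, and check the short-read k-mers for anything left out, such as a small plasmid. Then it can go for annotation.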